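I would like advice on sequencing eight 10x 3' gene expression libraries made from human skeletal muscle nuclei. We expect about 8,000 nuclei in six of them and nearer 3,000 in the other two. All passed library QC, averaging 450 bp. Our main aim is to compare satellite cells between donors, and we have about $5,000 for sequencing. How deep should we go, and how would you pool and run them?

I'd aim for 40,000 to 50,000 read pairs per nucleus, or about 2.5 billion for your 54,000 nuclei. That is roughly two NovaSeq X 10B lanes, which should fit your budget at most academic cores. Ask about a single 25B lane too, as it may be cheaper.

Make one pool, with molar shares proportional to nuclei number: 14.8% for each large library and 5.6% for each small one. Quantify by qPCR, check that the indexes are unique, and run the whole pool on every lane. For dual-index libraries, use 28 cycles for read 1, 10 per index and 90 for read 2, with 1% PhiX.

If your nuclei estimates are shaky, run one lane first, then rebalance using the Cell Ranger counts. Keep introns included, and skip the second lane if saturation is already around 80%.

Your main limit will be satellite cell numbers. At a typical 2 to 5% of nuclei, expect 160 to 400 in each large library and 60 to 150 in each small one. Remove ambient myofiber RNA with CellBender, then compare pseudobulk profiles of the PAX7-positive cluster, with donors as replicates. If any donor yields only a few dozen, spare money is better spent on another library than on more reads.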